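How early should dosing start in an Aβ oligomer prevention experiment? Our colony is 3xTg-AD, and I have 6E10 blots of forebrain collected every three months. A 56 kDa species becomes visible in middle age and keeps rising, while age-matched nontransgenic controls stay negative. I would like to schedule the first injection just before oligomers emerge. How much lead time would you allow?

**Top answer:** Add a tau-only transgenic, such as rTg4510, to those blots before setting dates. Mutant human tau mice lacking human APP can show a 6E10 band near 55 kDa, so your curve might track accumulating tau. Nontransgenics lack both transgenes and cannot distinguish them. Match age, region and extraction, and verify that the control contains at least as much human tau. If it shows the band, don't schedule around that signal until it is identified. Evidence is limited to one P301S line, so test your lysate by tau versus mock immunodepletion.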